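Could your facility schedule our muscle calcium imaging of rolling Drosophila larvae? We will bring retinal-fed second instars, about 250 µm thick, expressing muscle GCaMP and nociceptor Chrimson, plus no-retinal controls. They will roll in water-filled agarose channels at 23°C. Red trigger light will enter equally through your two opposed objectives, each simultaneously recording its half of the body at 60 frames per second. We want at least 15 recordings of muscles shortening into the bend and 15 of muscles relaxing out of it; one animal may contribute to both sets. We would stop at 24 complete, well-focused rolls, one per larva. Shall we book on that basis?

Two sets of 15 from 24 larvae require at least six animals to contribute to both, so the count depends on what a single roll reveals.

A rolling larva holds a C-shaped bend while rotating about its long axis. Muscles shorten as they move toward the concave side and lengthen as they leave it. The two halves of the body are therefore not equivalent: one objective may face muscles entering the bend while the other faces muscles leaving it, depending on bend orientation and roll direction. With a single view, rolls could divide into two classes, and 24 could not supply 15 of each. Here both halves are recorded simultaneously. Reversing the roll merely exchanges which objective sees which phase, so each complete roll should contribute to both sets, even if the animals strongly favor one direction.

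Depth could make the views unequal, because scattering through 250 µm of larva degrades the far side. However, body-wall muscles are superficial, and each objective needs only its own half. Equal red illumination from both sides likewise removes the obvious reason for stimulation to favor one view. The GCaMP excitation light may itself activate Chrimson somewhat, but the targets concern muscle behavior during a roll, rather than latency from the red trigger. No-retinal controls address responses to light and confinement alone.

Individuals will also differ in responsiveness and speed. Those that fail to roll or drift out of focus cost time without reducing the sample, since only complete, well-focused rolls count. A roll lasting around a second gives about 60 frames, enough to separate the phases, and one roll per larva keeps observations within each set independent.

The expected yield is close to 24 recordings per set, with room to lose nine from either. The session can be booked on the proposed basis.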